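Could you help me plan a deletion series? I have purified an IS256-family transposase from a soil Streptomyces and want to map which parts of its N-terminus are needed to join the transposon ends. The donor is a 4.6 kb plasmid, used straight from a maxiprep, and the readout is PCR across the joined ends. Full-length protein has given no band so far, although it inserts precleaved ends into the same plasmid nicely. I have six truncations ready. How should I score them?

Hold the truncations until full-length protein gives a junction, or every deletion will look defective. Your maxiprep is mostly supercoiled, and a copy-out/paste-in transposase can favor supercoiled DNA for integration yet make detectable Figure-eight junctions only on linear donor.

1. Cut the donor once in the backbone, sparing both ends and their flanks, and clean it up before adding protein. Cutting afterward cannot recover joining that never occurred.
2. Run a time course with submicromolar full-length enzyme on this DNA, with equal supercoiled donor alongside. Include no-protein and linear single-end controls.
3. Stop the reactions, cut the supercoiled samples so that templates amplify comparably, and use primers facing outward through the ends.
4. Clone and sequence the band, looking for both ends separated by a short spacer copied from a flank.

The evidence for this preference comes from just one enzyme, so let your comparison decide. If linear donor works, test all six truncations on one batch of it, with full-length protein in every run. Use quantitative PCR if you want to rank partial defects.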